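A flat trace can persuade you that no new histones reach a repaired DNA break in yeast. The acetyl mark that identifies these packaging proteins fails to rise. Yet they are being deposited, and enzymes probably strip the mark too soon for it to build up.

A low count can equally persuade you that macrophages have destroyed their bacteria, when some have slipped out alive and been killed by antibiotic in the medium. In each case, an unmeasured loss changes what the number means.

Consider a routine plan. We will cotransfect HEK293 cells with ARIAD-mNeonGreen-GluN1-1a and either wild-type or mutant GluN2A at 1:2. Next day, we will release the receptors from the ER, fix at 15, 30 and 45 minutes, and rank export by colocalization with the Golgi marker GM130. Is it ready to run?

Here the unmeasured loss is movement out of the Golgi. Receptors could be as fleeting as the histone mark, leaving wild type indistinguishable from a trapped mutant. And GluN1/GluN2A can indeed give a flat curve while reaching the surface by 60 minutes, although GluN1/GluN3A accumulates visibly. Speed is only a candidate explanation, alongside bypass and sparse export.

Since exported receptors, like escaping bacteria, turn up elsewhere, look for them there. Add 1 µM ligand for 60 minutes, stain without permeabilizing, and divide surface signal by native mNeonGreen. The flat curve isn't seen everywhere, so verify it with your wild type, running GluN1/GluN3A at 0 and 30 minutes alongside.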